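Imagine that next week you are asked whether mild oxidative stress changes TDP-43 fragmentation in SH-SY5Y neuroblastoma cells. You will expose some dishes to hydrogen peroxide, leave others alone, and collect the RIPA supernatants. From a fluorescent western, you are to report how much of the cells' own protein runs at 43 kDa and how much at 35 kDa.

Your bands arise from plentiful intact protein and very little fragment, so an antibody can display the first and miss the second. In these lysates, Abcam ab57105 shows both, the fragment faintly, while Proteintech 10782-2-AP reliably shows only intact protein. Begin with ab57105, but the evidence is slim and laboratories get different results, so test both. Probe matching untreated, stressed and TDP-43 knockdown lanes, and view them overexposed. Choose an antibody whose 35 kDa band is measurable and fades with knockdown. If neither delivers, call the fragment undetected, because you have not shown absence.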